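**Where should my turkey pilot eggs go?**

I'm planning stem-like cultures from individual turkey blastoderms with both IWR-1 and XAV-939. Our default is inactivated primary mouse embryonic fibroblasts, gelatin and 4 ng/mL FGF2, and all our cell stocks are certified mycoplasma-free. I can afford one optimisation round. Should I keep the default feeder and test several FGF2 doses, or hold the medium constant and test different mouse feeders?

**Best answer**

Contaminated feeders are the common fear, but your certification answers the mycoplasma question.

Your first option treats a living component, imported from other animals' protocols, as fixed background. When that component is what limits a culture, adjusting the additives can leave every condition failing.

This is a real risk with primary fibroblasts, on which chicken blastoderm usually differentiates in this medium. Should turkey do likewise, you would spend your only round and decide that the medium is useless.

Test feeders, and make sure STO is among them. In chicken it turns occasional success into success with most embryos, whereas raising FGF2 to 10 ng/mL or more reduces passaging ability. The feeder effect has no known mechanism, so turkey needs its own check. Inactivate STO with 10 µg/mL mitomycin C for two hours, run it beside your default with both inhibitors and 4 ng/mL FGF2, and count embryos giving stem-like colonies. Even the winner may last just a few passages.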